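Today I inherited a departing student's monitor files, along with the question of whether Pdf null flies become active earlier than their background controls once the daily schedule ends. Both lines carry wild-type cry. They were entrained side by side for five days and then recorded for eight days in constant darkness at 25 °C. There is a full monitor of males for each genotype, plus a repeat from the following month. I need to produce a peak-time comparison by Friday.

I remember that a PDF phase comparison sometimes needs several light intensities. That applies to flies lacking both CRY and PDF signaling in constant light, where brightness can turn an apparent delay into an advance. These flies have CRY and were recorded in darkness, so there was no ongoing light to move their peaks. The standard analysis is appropriate.

I will discard dead flies, fit a cosine to each survivor's second day in darkness, and express its peak in hours after projected lights-on. An early day makes sense because Pdf mutants tend to lose rhythmicity as darkness continues. Next I will take circular means, subtract control from mutant, and wrap the result as ((difference + 12) mod 24) − 12. A negative number means that the mutants peaked earlier.

Resampling flies will give me a confidence interval for each run. I will also report rhythmicity and period, since a faster rhythm contributes to an earlier peak. If the two runs agree, I can state the day-two difference in darkness using the files I already have.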